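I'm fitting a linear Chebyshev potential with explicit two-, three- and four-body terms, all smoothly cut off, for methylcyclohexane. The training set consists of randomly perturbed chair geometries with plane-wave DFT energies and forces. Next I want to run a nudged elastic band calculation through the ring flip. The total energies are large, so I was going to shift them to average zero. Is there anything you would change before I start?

Yes, change the shift. In a body-ordered fit, zeroing the average makes the ring seem unbound, and the unsampled half-chair barrier could become a trough. Run single spin-polarized atoms, triplet carbon and doublet hydrogen, in large boxes with your plane-wave settings. Make those your fixed one-body energies, and fit E − 7E0(C) − 14E0(H) plus forces, with no further offset or intercept. Keep this version even if the shifted one tests slightly better. I am extending limited evidence from related models, so recalculate the band's highest images with DFT.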